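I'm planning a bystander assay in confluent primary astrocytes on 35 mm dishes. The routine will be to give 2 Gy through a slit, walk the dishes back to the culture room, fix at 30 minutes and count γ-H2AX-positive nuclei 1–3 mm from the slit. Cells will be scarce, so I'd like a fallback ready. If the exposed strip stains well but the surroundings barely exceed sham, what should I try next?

Start with the walk, since it agitates the medium while the cells may be signalling through it. A message that is re-released from cell to cell can rely on a high concentration in the quiet film of liquid over the monolayer. Swirl that film into the rest of the dish and the message probably fades early.

Astrocytes propagate calcium waves partly by releasing ATP, so they could be vulnerable. Directly hit nuclei would still stain, while distant ones would respond less, and you might wrongly decide that your cells have no bystander response.

In brain endothelial monolayers, moving dishes after partial irradiation can reduce damage millimetres away, probably through this dilution. The evidence is thin even there, and for astrocytes it is only a suspicion, but I'd test it before spending cells on higher doses. Split one preparation into two sets. Leave one warm and untouched at the irradiator, without changing the medium, and carry the other as planned. Give each its own shams, fix all at 30 minutes, and compare sham-subtracted percentages across your 1–3 mm band. If handling is responsible, the untouched set should score higher, in which case fix in place from then on.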